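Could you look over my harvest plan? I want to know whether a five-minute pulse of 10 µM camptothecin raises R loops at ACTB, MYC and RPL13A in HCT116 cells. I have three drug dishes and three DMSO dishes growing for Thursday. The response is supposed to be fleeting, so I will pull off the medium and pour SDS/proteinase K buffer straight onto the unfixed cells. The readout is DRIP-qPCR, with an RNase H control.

Make one change: give every dish about 15 minutes without drug before you lyse it. Camptothecin holds topoisomerase I on DNA that it has cut, close to the hybrids you want to measure. SDS denatures the enzyme and makes those nicks permanent, which probably lets the hybrids unwind during extraction. A real increase can shrink or vanish. Your DMSO dishes have few such nicks, and RNase H only tests the signal that survives, so neither will warn you.

On Thursday, aspirate at five minutes, rinse with warm PBS, and add warm drug-free medium. Leave the dishes at 37°C for 15 minutes so the enzyme can reseal. Then aspirate, add your lysis buffer at room temperature, and scrape.

Add a hybrid-containing spike-in before immunoprecipitation, divide each gene's percent input by the spike-in's, and take the drug-to-DMSO ratio. Report both the pulse and recovery times.

The interval rests on limited evidence, so plate extra drug and DMSO dishes for immediate lysis. You should see stronger induction in the recovered set.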